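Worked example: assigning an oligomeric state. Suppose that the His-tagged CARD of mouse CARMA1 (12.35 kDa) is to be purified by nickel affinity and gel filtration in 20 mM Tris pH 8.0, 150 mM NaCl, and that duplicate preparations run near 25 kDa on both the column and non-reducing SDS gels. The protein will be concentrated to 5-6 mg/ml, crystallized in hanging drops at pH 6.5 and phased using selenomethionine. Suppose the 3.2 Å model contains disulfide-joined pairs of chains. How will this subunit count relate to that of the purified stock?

Two chains of 12.35 kDa come to 24.7 kDa, which matches both measurements on the stock. I still want to ask whether crystallization could have created the pairs, since days at high concentration without reductant can allow neighbouring cysteines to oxidize. For that to explain the model, though, the stock would have to be largely monomeric, and it already runs at twice the chain mass before any drop is set. The move to pH 6.5 also slows thiol oxidation and exchange relative to pH 8.0.

Could both solution measurements be misleading me? An elongated monomer can elute early from gel filtration, and free cysteines can form some disulfide during SDS sample preparation. But a CARD is a compact helical bundle, and I would need two unrelated artefacts to give the same doubled mass in both preparations. That is unlikely. A pre-existing covalent dimer explains both observations simply, and it should collapse to about 12 kDa on a reducing gel.

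At 3.2 Å, the fine geometry of the disulfide will be uncertain, but the selenium positions help fix the sequence register, and the gel independently supports a covalent link.

I therefore expect the counts to agree, with two chains per molecule in both the crystal and the purified stock, however many chains occupy the asymmetric unit. I would assign this preparation as a disulfide-linked homodimer that formed before crystallization. Whether full-length CARMA1 makes that bond in the reducing cytosol is a separate question.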